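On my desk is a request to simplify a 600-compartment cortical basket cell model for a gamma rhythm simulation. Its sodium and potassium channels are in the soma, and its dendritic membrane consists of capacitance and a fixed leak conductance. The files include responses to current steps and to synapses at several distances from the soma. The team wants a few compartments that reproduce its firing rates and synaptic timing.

Merging branches makes a tree shorter, so I should ask whether that could remove a firing mode. It can when the dendrites generate their own spikes and must sit at a suitable distance from the soma. Purkinje models can then lose tonic firing, and pyramidal models can lose bursting, which is the reason to insert and tune a long, active coupling cylinder.

These dendrites have only leak and capacitance. There is no second spike generator to keep apart from the first, so the standard collapse is appropriate.

1. I will copy the soma and its channels without alteration.
2. I will sort the branches into proximal, middle and distal groups, treating each unbranched run as one branch.
3. Each group of parallel branches becomes a cylinder with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, where rᵢ and lᵢ are the branch radii and lengths. The three cylinders attach directly to the soma as a chain, with the original axial resistivity.
4. I will divide the original dendritic area by the cylinders' area and multiply dendritic capacitance and leak density by that factor. This preserves total membrane load and the membrane time constant.
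5. I will assign each synapse to the cylinder that best matches its original electrotonic distance.
6. Using small current steps, I will compare input resistance and charging curves, adjusting the passive parameters if needed. Larger steps will test threshold and the relation between current and firing rate.
7. Finally, I will compare the amplitude, rise and decay of somatic potentials evoked by near and far synapses, along with the latency of evoked spikes.

That last comparison deserves care because gamma rhythms are sensitive to timing. If distant inputs are filtered incorrectly, I will adjust their placement or subdivide a cylinder. Once the responses agree, the cell can go into the network.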